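It is easy to diagnose a missing division inhibitor when a yeast mutant gains little volume before budding. But a slowly growing cell gains little even on a normal schedule. Geneticists do better to compare minutes waited among cells of equal birth size. An outcome built from two quantities cannot, alone, tell us about either.

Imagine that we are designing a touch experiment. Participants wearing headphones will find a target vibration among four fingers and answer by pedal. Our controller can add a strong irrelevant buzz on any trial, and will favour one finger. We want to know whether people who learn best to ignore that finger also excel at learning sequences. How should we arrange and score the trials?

The obvious score, time saved at the favoured finger, is also built from two quantities. Learning is our counterpart of the yeast's schedule, and sensitivity to the buzz is its growth rate. Easily disrupted people could look gifted, and any link between disruption and sequence performance would be assigned to learning.

Visual suppression scores partly measure capture in just this way. For touch it is a suspicion, which we can test by including buzz-free trials. Define suppression as rare-finger minus frequent-finger time, and capture as rare-finger minus buzz-free time, from separate rare-finger trials. Plot them together, and adjust the sequence correlation for capture. Finally, since visual scores can owe their reliability to a few extreme people, compare split halves and repeat our reliability and correlation estimates with bivariate outliers excluded.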